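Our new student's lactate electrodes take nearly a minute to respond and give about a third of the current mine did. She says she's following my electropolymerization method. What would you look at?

I'd suspect too thick a coating, since a diffusion barrier explains both the slowness and the small current. Compare her peroxide response with that of a good electrode in the same stirred cell.

1. If hers is slow, compare her deposition traces with yours, then check time, potential, monomer concentration and any outer membrane. Correct any difference or halve the coating time.
2. If peroxide is fast but weak, check her platinum cleaning, exposed area and reference electrode.
3. If peroxide is normal, try fresh lactate oxidase, added last, and fresh L-lactate standards.
4. If both electrodes are slow, improve the stirring and check the software filter.

Failing that, make a batch side by side from the same solutions, which often reveals a step you never wrote down.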